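A cancer biologist would naturally assume that a brighter viability assay means more cells. Yet anti-androgen drugs can raise resazurin fluorescence in hormone-starved prostate cancer monolayers whose numbers are steady or falling. Each cell seems to process the dye faster, possibly through cytoplasmic enzymes. A rate of conversion counts the converters only if treatment leaves their individual pace alone.

Exercise.

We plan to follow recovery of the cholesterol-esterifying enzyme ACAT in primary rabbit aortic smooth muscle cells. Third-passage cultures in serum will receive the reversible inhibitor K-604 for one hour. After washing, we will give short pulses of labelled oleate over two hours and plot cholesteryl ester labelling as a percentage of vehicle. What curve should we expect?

Solution. This plan also uses a rate to count working units, so anything that speeds each unit will inflate the count. Uninhibited enzyme molecules replace the cancer cells, and oleate replaces the dye. Here the accelerant is known: cholesterol accumulates near ACAT while it is blocked. Mouse, human and hamster lines consequently overshoot vehicle after washout. The rabbit curve will probably climb past 100% too, suggesting early recovery or even extra enzyme.

Cells can simply be counted, but counting ACAT protein would include inhibited molecules. Instead, measure activity with cholesterol held in excess. Lyse matched wells in buffer containing 2.5% CHAPS and 1 M KCl, and transfer 10 µL into 100 µL of mixed micelles with 1.8 mM cholesterol. Supply labelled oleoyl-CoA for ten minutes at 37°C. Earlier K-604 inhibition outlasts this solubilisation and dilution, which you should verify with unwashed rabbit cells. If stored substrate is inflating the pulse, the micelle curve should approach vehicle without passing it. Take the recovery time from that curve.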